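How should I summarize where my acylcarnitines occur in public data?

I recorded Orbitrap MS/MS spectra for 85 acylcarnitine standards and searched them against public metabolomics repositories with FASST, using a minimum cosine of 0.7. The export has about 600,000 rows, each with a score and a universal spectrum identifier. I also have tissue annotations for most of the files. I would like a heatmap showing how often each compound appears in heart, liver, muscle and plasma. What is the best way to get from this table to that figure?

Best answer: Rescore every row against its raw spectrum before you count anything. FASST compares simplified spectra, which probably hides peaks that would contradict a match, so its cosine only nominates candidates. When a few shared fragments dominate, as they do in acylcarnitines, counts could be around tenfold too high. Evidence on how this varies between compound classes is thin, so measure your own loss. Looking through some mirror plots cannot clean a table this large.

1. Fetch each original spectrum by passing its identifier to a spectrum resolver. Set aside any you cannot retrieve.

2. Using the unfiltered peak lists, pair query and hit peaks one-to-one within 0.02 Da. Compute cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are the two spectra's intensities, scaled the same way. Only pairs enter the numerator, but all peaks enter the denominator. That is how unexplained peaks lower the score.

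3. Keep hits above 0.7 with at least three matched ions, and tune these cutoffs on borderline mirror plots. Review spectra offering only two ions by hand.

4. Record the surviving fraction for each query. Losses can be uneven, so one correction factor will not do.

5. Search your standards against established libraries at the same thresholds, ignoring putative entries. Label matches as the same compound, an equivalent ion, an isomer or a different structure. Report the fraction of retained hits whose query matches either of the last two. This is a lower bound on ambiguity, not a false discovery rate.

6. Now join the tissue annotations and draw the heatmap, stating whether cells count spectra or samples. Compare it with the version before rescoring, and check whether the pattern follows instrument type.

Noisy or mixed spectra of real compounds can fail, so an empty cell does not prove absence. Survivors remain putative until confirmed against standards under identical conditions.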